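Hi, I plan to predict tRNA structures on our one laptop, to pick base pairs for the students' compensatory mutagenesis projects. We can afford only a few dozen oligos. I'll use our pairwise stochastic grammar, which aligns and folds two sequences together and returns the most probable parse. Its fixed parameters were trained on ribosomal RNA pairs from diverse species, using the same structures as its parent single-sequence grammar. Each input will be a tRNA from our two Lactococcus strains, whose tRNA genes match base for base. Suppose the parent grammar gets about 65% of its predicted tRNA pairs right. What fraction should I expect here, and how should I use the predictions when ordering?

Let's start with what the second sequence gives us. A pairwise grammar gains accuracy mainly from substitutions that preserve pairing. Our two sequences are identical, so we have no covariation, and no more information than the parent had.

Do we then simply fall back to 65%? We would if the pairwise model scored duplicated sequences as the parent scores single ones, but sharing training structures doesn't ensure that. Its emissions also encode how often paired and unpaired positions stay unchanged between diverged ribosomal RNAs. For each candidate pair, we roughly multiply the parent's pairing odds by the probability that the pair is conserved, then divide by the probability that both bases would be conserved if unpaired. Nothing makes that factor equal one, and it compounds along a stem.

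So the model will read our perfect conservation as structural evidence, when it only reflects how closely related the strains are. In ribosomal RNA, many loop bases are highly conserved while stems drift through compensatory changes, which could push us toward missing real stems. On the other hand, if one conserved pair is likelier than two independently conserved bases, we could get spurious ones. The balance depends on the fitted parameters. Alignment should be trivial and runtime small at about 76 nucleotides, but neither removes this bias.

Now we count oligos. Even at 65%, about a third of our chosen pairs would be wrong, each wasting two single mutants and a double. Fortunately, tRNAs have a conserved cloverleaf, and a tRNA-specific covariance model such as the one in tRNAscan-SE will assign it in seconds on our laptop.

We therefore can't name a fraction from the parent's score. We have no reason to expect better than 65%, and risk doing appreciably worse. Let's order from the tRNAscan-SE structures instead, choosing Watson–Crick pairs inside the acceptor, anticodon and T stems.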